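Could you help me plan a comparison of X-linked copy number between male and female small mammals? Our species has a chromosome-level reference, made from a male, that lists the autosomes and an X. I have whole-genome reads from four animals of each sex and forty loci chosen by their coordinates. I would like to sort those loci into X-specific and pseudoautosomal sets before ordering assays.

Most people would borrow a relative's pseudoautosomal boundary and sort by position. That overlooks a third class, loci that females lack altogether. The tree shrew assembly TS_3.0 lists no Y, yet over a megabase of its X is male-only, probably misassembled Y. Your reference came from a male, so test its labels first.

1. Calculate DNA depth in windows across all forty loci, retaining sites with no reads.
2. Divide each animal's values by its autosomal depth.
3. Divide the female mean by the male mean in each window. A whole-X average would conceal a local block.
4. Read values near two as fitting X-specific sequence, near one as autosomal or pseudoautosomal, and below about 0.3 as candidate Y. That cutoff comes from scaffolds and is a starting point for windows.
5. Confirm candidates by male-specific PCR, choosing primers that avoid any similar X copy.

Mismapped reads can give real Y sequence female coverage, so a higher ratio does not exclude Y. Remove misplaced loci from both sets, and order assays for the rest with "absent from females" as an allowed outcome.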